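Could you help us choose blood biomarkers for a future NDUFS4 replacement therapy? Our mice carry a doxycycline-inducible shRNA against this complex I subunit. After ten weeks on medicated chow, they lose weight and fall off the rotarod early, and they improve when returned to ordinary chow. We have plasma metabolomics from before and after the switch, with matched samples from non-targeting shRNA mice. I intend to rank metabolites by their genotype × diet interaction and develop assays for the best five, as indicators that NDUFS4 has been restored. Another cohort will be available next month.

That ranking could give you five markers of stopping an antibiotic. Changing chow releases the knockdown, but it also removes doxycycline, which inhibits mitochondrial translation and may selectively harm NDUFS4-deficient mice. Your non-targeting mice lack that vulnerability, so drug relief and protein rescue both predict your interaction.

Use the next cohort to restore NDUFS4 while doxycycline continues.

1. Recode the cDNA with synonymous changes so that it escapes the shRNA, and package it in an AAV that reaches the affected neurons.
2. Pilot several doses, aiming for near-normal expression. Check the heart, because an intravenous dose sufficient for the brain can cause dangerous cardiac overexpression.
3. Once deficits appear, randomize knockdown mice, balanced for performance, to restoring or empty vector. Keep both groups on unchanged doxycycline.
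4. Include a withdrawal group, doxycycline-fed mice without knockdown, uninduced transgenics, and healthy mice given the vector to reveal toxicity.
5. Follow weight and rotarod performance for about twelve weeks. At baseline, early in recovery and at the end, collect plasma and measure NDUFS4 in nervous tissue, heart and muscle, along with complex I activity and neuron counts.

Rank metabolites by the difference between restoring and empty vector, favoring those that move toward healthy values as the protein returns. This comparison should decide which assays you develop. A metabolite that responds only to withdrawal, especially before NDUFS4 rises, may be reporting drug relief. If nothing responds to the vector, examine delivery, overexpression toxicity and prior neuron loss before drawing conclusions.

Evidence for this selective drug sensitivity is thin, and results differ between labs. A small protein gain might also explain your recovery. Check by giving doxycycline or plain chow to mice made deficient another way, alongside healthy controls, and seeing whether the drug shifts your candidates more in the deficient animals.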